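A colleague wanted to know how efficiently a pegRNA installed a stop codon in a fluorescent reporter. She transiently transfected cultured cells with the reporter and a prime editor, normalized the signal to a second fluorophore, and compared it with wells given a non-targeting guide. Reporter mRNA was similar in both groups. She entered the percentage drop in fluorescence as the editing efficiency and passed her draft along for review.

Reading lost fluorescence as edited copies is common, but it tends to overstate editing. A targeted nickase can depress reporter protein without installing anything, and a non-targeting guide cannot reveal this. The effect can leave mRNA unchanged and may survive normalization to another color. For now, her draft supports only a protein reduction, with editing unmeasured and probably lower.

She should repeat both groups alongside a third, which receives the same pegRNA, any second nicking guide, and Cas9 H840A nickase without reverse transcriptase. DNA and protein should be harvested together, at about 48 hours for a plasmid reporter. The efficiency comes from deep amplicon sequencing, as the share of all aligned reads carrying exactly the intended edit. Indels get their own column.

With normalized signals N (non-targeting), K (nickase) and P (editor plus pegRNA), her original figure was 1 − P/N. The background is 1 − K/N, and 1 − P/K approximates the loss associated with editing. That approximation is unvalidated, so she should compare it with sequencing across replicates and let sequencing settle any disagreement.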